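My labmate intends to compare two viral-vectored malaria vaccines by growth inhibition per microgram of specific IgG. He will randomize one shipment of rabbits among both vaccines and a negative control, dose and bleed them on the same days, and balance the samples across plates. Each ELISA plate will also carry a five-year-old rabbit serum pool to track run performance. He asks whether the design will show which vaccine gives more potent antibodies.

The design is sound. Old sera cause trouble when they stand in for a vaccine group, because rabbit cohorts on the same regimen can differ two- to threefold in potency. His pool only monitors the ELISA. Both vaccines go into one randomized shipment at the same time, so a shift between studies, whatever its cause, doesn't enter the comparison.

He should check the pool against its usual reading, then report the vaccines' potency ratio with its confidence interval, together with specific IgG levels. He can proceed as planned.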